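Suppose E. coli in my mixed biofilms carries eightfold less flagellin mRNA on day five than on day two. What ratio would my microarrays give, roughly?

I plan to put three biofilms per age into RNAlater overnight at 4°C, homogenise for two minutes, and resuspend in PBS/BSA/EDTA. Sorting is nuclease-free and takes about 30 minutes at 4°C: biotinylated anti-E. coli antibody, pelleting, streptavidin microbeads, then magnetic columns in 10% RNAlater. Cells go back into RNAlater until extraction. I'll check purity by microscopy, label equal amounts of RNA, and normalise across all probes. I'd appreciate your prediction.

You should see a day-five to day-two ratio of roughly 1:8, or about −3 on a log2 scale. Microarrays tend to compress large differences, so a measured drop of around five- to eightfold would be unsurprising.

The step worth thinking through is the time the cells spend outside full-strength RNAlater. Bacterial mRNAs typically turn over within minutes, so homogenising and sorting live, warm cells could rewrite the profile. To distort your ratio, though, the cells would have to make or degrade a substantial amount of flagellin mRNA during handling, and do so differently at the two ages.

Your protocol leaves little opportunity for that. The biofilms go into RNAlater before they are disturbed, and the overnight soak lets the concentrated salt penetrate and halt transcription and RNA decay. Homogenisation therefore acts on cells that are already arrested. Diluting the salt could allow some enzyme activity to return, but you have only about 30 minutes at 4°C, in nuclease-free buffer with no growth medium, before the cells are protected again. Both ages also get the same treatment, so a modest loss would largely cancel. Even if one age lost 20% more of this transcript than the other, eightfold would only become about six- or tenfold.

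The rest of the design supports a direct reading. Sorting, with your purity check, keeps a change in the E. coli share of the biofilm from passing as a change in expression. Labelling equal amounts of RNA and normalising across all probes then gives flagellin's level relative to the rest of the transcriptome, which is the usual meaning of a fold change. With three biofilms per age and reasonable agreement between them, fliC should stand out clearly as lower on day five.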